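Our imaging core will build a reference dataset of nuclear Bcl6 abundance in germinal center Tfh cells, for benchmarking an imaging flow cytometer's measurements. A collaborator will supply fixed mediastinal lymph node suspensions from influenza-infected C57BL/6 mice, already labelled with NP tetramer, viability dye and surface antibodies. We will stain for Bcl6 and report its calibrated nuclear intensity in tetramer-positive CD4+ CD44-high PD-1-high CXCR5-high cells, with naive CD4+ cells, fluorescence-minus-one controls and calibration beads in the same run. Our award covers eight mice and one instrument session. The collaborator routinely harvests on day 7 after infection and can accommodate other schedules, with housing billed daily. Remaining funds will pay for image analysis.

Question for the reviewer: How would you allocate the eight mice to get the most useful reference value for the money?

The value of this reference depends on whether the gated cells really are germinal center Tfh cells, and that depends heavily on harvest day. Seven days after influenza infection, germinal centers in the mediastinal node are generally only beginning to form. Activated cells and Tfh precursors can already express high PD-1 and CXCR5, so the gate may be well populated with cells that have yet to acquire the Bcl6 level sustained by contact with germinal center B cells, though results differ between labs on whether these early cells carry less Bcl6. The risk is a precise measurement of the wrong stage.

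The controls would not reveal this. Beads calibrate intensity, fluorescence-minus-one samples establish background, and naive cells supply a low biological comparator. Together with the viability dye and tetramer, they answer the main concerns about instrument scale, dead cells and unrelated responses, but none establishes maturity.

Waiting helps only up to a point. I would expect germinal centers to be well established toward the end of the second week. Although they persist for weeks afterward, the antigen-specific T cell population contracts, and there is no reason to expect Bcl6 per cell to keep rising. A much later harvest would therefore cost more housing and probably yield fewer of these rare cells, which matters on a relatively slow imaging instrument with one session available.

Dividing the animals among several days would be a poor way to locate the best one. With two or three mice per day, variation in infection could easily obscure the trend, and the final reference would rest on very few animals. Keeping four at day 7 would likewise spend half the award on a population of doubtful relevance. By comparison, another week of housing for eight mice should take only a modest amount from the analysis budget.

I recommend harvesting all eight on day 14, measuring each separately in the one session, and reporting the average and spread of the per-mouse medians. As a single check, ask the collaborator to confirm germinal center B cells in a small aliquot from each node by conventional cytometry. I am fairly confident that day 14 will serve better than day 7, though a day or two earlier might do equally well.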